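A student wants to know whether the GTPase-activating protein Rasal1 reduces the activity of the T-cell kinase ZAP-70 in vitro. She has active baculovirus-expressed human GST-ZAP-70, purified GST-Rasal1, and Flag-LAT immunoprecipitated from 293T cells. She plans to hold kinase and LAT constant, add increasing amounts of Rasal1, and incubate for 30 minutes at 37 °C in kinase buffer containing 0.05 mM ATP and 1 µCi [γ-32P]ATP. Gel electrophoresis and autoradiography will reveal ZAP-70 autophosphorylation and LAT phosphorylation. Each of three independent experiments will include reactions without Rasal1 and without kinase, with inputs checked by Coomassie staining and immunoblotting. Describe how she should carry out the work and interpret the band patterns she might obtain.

I first wonder whether Rasal1 could dim the bands simply by being another substrate. A 30 µl reaction holds 1.5 nmol ATP, while a microgram of GST-Rasal1 is roughly 9 pmol, so even multisite phosphorylation would barely dent the supply. Competition for the kinase is possible, but should reveal itself as labelled GST-Rasal1 near 115 kDa. She must run the gel far enough to separate that from GST-ZAP-70 near 96 kDa.

Could the shared GST tag or the storage buffer inhibit instead? Preformed GST dimers exchange subunits slowly, so I doubt the tag matters much, and an equimolar GST titration would check it. Equalising storage buffer across tubes removes the other concern.

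I would therefore go ahead. She should divide one washed batch of LAT beads equally, preincubate ZAP-70 with Rasal1 ranging from below equimolar to about tenfold excess, and start the reactions with the ATP mix in magnesium-containing buffer. A pilot should identify a kinase amount at which labelling is still rising at 30 minutes. She can then stop with SDS sample buffer, run the gel and quantify unsaturated exposures against the inputs. Without Rasal1, I expect labelled ZAP-70 and LAT, the latter near 38 kDa. The no-kinase lane should be nearly blank, with any labelling indicating a co-purified kinase. If both bands fade with increasing Rasal1, but not GST, while protein levels hold, that supports reduced ZAP-70 activity in vitro. If only LAT fades, I would suspect impaired substrate access, or competition if Rasal1 becomes strongly labelled. If only ZAP-70 fades, the effect is on autophosphorylation. Unchanged bands mean no detectable inhibition under these conditions.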